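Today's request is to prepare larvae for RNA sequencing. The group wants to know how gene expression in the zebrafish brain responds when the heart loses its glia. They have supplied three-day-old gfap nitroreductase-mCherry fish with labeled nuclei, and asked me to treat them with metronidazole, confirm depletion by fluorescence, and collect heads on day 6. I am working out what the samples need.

Those heads express nitroreductase too, so dosing the water could fill my dataset with responses to direct glial killing. I will use caudal vein injection, which can deplete heart cells without a measurable retinal drop.

On paper, spreading that tiny volume through a larva makes it look useless. However, the bolus reaches the heart first, which may explain why it works. And although metronidazole can enter the brain, what remains after dispersal may be insufficient to ablate anything.

I will use this clutch to pilot doses and schedules through day 5, with vehicle-injected siblings. On day 6, I will count nuclei and compute 1 − treated mean / vehicle mean for cardiac and retinal mCherry after removing background. I want the gentlest regimen that depletes the heart, with a retinal confidence interval that rules out meaningful loss.

Retinal sparing is weakly established and cannot vouch for the brain, so I must count brain glia before sequencing. I will also check the main expression changes after laser ablation of cardiac glia, against sham controls.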